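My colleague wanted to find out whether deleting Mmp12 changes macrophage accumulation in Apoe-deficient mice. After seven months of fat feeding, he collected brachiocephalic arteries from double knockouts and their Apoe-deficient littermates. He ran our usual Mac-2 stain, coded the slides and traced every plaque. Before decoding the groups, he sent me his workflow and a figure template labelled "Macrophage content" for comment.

The coding is good practice, but the label claims more than this stain measures. In plaques this advanced, most macrophages may lack Mac-2 (galectin-3). MMP12 cleaves that protein, so deleting it can make a greater proportion visible and mask a decline in their number.

I would ask him to co-stain leftover sections for CD68, galectin-3 and nuclei, then build the content figure from CD68. A second figure should show, for each mouse, the percentage of CD68-positive cells that also express galectin-3. His current axis should read "Mac-2-positive area".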